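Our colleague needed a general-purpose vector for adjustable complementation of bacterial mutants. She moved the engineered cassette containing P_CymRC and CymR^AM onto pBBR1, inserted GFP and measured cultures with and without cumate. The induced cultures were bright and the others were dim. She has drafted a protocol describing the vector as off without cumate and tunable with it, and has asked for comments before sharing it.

Neither claim follows from two GFP readings, and this repressor gives reason to doubt both. Its evolved substitutions, S110G and A171V, make pBBR1 circuits leakier and leave fewer doses between off and fully on.

The main revision is to change glycine 110 back to serine and valine 171 back to alanine. She should leave the promoter and optimized coding sequence otherwise intact, since that combination tends to be tighter than the canonical circuit too.

Because the ranking may depend on host and copy number, she should test her revision beside both parents on the same backbone. In E. coli, she can use a solvent control and about 3 to 200 µM cumate, extending the series if necessary. Blank-corrected fluorescence divided by blank-corrected OD600 will show each circuit's background, maximum and adjustable range.

Before writing "off," she needs a western blot and an enzyme readout compared with enzyme-free cells, as trace expression can complement a mutant. If activity remains, she can try single-copy integration. The protocol should also specify empty-circuit and circuit-free controls, with and without cumate.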